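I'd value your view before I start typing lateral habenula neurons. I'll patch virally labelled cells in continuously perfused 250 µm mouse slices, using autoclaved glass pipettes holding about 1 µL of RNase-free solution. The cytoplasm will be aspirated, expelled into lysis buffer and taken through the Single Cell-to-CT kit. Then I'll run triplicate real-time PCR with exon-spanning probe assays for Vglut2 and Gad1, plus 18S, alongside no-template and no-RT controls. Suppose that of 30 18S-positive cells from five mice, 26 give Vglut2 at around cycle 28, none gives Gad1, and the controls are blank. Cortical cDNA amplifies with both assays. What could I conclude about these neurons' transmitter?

Patch harvesting captures part of a cell's cytoplasm, and the kit reverse-transcribes and preamplifies that RNA, so a positive is generally more informative than a single negative. Vglut2 encodes a transporter that loads glutamate into vesicles, making it a direct marker of the capacity to release glutamate. Your exon-spanning probes and blank controls argue against genomic DNA or contaminated reagents, and 18S confirms that you collected material.

The thing I'd think about is whether Gad1 could have been missed through incomplete harvesting. That can certainly happen in any one cell, because 18S is so abundant that it survives a harvest too poor to yield a given mRNA. But you recovered Vglut2 from 26 of 30 cells, so most harvests contained usable message, and cortical cDNA shows that the Gad1 assay works. For these to be a largely Gad1-expressing population, that transcript would have to drop out every time while Vglut2 came through nearly nine times in ten. That's very unlikely at the levels typical of GABAergic neurons. The result also fits the lateral habenula, which is overwhelmingly glutamatergic.

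So I'd conclude that your labelled neurons are predominantly glutamatergic, with Vglut2 detected in 87% and no detectable Gad1. The four cells with neither marker are most likely low-yield harvests, and I'd report them as unclassified. Zero out of 30 puts the rough 95% upper limit for detectably Gad1-positive cells at 10%, so a rare subgroup remains possible without affecting the main finding.

When you write it up, give the counts for each of the five mice and describe the cells as Vglut2-positive and Gad1-negative, since that is exactly what you measured. That is a sound basis for assigning glutamate as their transmitter, and I'd go ahead with the design as it stands.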